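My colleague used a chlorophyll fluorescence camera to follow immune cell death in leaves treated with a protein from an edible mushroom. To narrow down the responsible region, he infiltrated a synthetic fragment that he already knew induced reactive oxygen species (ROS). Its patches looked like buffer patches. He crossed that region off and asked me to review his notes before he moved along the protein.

Crossing it off could discard the correct epitope. A ROS-active peptide can be nonlethal when free yet kill as a fusion, and better imaging cannot remove that difference. Keep peptides for ROS, and image death using purified, uncleaved His-tagged maltose-binding protein (MBP) fusions, dosed equally and well above the whole protein's half-maximal concentration. Include MBP and full-length fusion controls. Record inactivity at that dose only when an intact fusion repeatedly matches MBP while a longer one kills. The evidence covers one family, so compare this fragment both ways.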